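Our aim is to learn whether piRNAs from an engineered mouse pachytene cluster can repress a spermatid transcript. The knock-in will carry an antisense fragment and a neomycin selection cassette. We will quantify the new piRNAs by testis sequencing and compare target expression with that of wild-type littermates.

The primary analysis will use mice whose loxP-flanked cassette has been deleted by Cre, with PCR confirming deletion and an intact fragment. Detecting the piRNAs is insufficient: in flies, a Responder insert at 38C1 overproduces small RNAs while its 3xP3-DsRed marker hides its effect on SD-Mad drive. Extension to mice is uncertain, so excision is our starting precaution, checked against cassette-bearing animals. Mutants will count as corroboration only with a replicated rise in the relevant testis piRNAs. We will declare no repression only if cassette-free mice show none.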